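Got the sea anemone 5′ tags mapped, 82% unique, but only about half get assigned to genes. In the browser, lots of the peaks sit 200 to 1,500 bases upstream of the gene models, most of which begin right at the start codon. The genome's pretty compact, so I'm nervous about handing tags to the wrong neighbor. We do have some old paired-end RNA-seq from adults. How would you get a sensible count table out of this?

I'd extend the gene models using your RNA-seq, then count tags in peaks linked to those models. Your annotation is evidently missing 5′ UTRs, and an intron in the UTR can easily put the true start 1,500 bases upstream.

1. Pool all samples and cluster tag 5′ ends by strand with CAGEr or similar, merging positions within about 20 bases. Keep peaks reaching roughly 1 tag per million in at least as many samples as your smallest group.
2. Align the RNA-seq with STAR or HISAT2 and assemble with StringTie, guided by the annotation. Check whether it's stranded, and reject transcripts that fuse neighboring genes.
3. Assign a peak when it falls in the 5′ UTR, or within about 100 bases of the start, of a same-strand transcript that shares coding exons with the gene.
4. For the remainder, take the nearest downstream gene on the same strand within about 1,500 bases, provided no other gene intervenes. Flag these as distance-only, and leave ambiguous peaks unassigned. Strand resolves most divergent neighbors, so the main risk is a peak in the unannotated 3′ UTR of an upstream gene running the same way.
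5. Sum raw counts from assigned peaks per gene for DESeq2 or edgeR, using the same peak set for every sample.

To check the cutoff, plot peak distances to the nearest start codon for both strands, and stop where the same-strand excess fades to background. Inspect a few dozen assignments in the browser, especially tightly spaced genes, and see whether your main results hold without the distance-only peaks.

Adult RNA-seq will miss genes specific to other stages, so look for public data if your samples are embryos or larvae. If the assembly is poor, step 4 alone with a 1,000-base limit gives a reasonable first table. Confirm any key distance-only hit by RT-PCR from the peak into the coding sequence.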